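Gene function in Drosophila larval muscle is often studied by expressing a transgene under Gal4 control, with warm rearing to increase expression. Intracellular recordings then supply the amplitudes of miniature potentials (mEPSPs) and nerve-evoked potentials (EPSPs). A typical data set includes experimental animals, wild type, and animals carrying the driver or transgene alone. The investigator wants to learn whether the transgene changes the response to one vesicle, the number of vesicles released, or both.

Use the heterozygous driver as the baseline, and confirm at 25°C any release defect found at 29–30°C. Near 30°C, muscle drivers themselves can cut quantal size by over a third and increase release by about half. Wild-type comparisons misassign these changes to the transgene. Demanding a difference from both baselines also misleads, since failed compensation can yield wild-type quantal content.

Rear all genotypes together and take mean EPSP over mean mEPSP as each junction's quantal content. Compare driver with wild type, experimental with driver, and transgene-only with wild type. If quantal size falls to a fraction m of the driver value, full compensation multiplies quantal content by 1/m. A smaller rise is partial, and no rise means no additional compensation.

The cooler repeat matters because heat together with receptor impairment can abolish compensation. Verify expression after cooling, check input resistance and bouton number, and demonstrate compensation of a comparable receptor defect. The magnitudes are not widely established, so measure the driver offset and temperature limit locally.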